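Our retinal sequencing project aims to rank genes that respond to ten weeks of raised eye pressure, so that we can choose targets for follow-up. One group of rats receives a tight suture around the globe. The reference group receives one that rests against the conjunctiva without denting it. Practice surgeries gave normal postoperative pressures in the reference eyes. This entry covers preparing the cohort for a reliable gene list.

The reference sutures touch the conjunctiva. Such loops can cause hypertension within three to five weeks, hiding pressure-responsive genes by changing them in both groups.

1. Tie reference loops very loosely, confirming visible gaps after the final throw, because flat loops appear to tighten.
2. Record awake pressures weekly at a fixed hour, since normal postoperative values cannot exclude a later rise.
3. Decide beforehand to sequence only reference eyes with at least 80% of readings below 20 mmHg. Check baselines and trends, and report exclusions, because some loose loops also fail.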